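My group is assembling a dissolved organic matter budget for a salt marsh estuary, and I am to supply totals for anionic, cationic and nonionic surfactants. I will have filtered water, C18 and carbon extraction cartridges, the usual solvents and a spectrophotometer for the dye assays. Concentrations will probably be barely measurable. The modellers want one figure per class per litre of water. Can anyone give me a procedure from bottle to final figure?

**Best answer:** Add the two cartridges' contributions on paper, after the assays. It is tempting to pour the eluates together and dry them once, but there is estuarine water in which this depresses the readings for every class, sometimes leaving no detectable cationics. Your budget could end up with a zero for something that is present.

1. Measure the volume of filtered water. Pass it through C18, collect it, and then pass it through carbon. This is slower than stacking the cartridges with carbon first, but gives higher readings in seawater.
2. Elute each cartridge into its own vial with 8 mL of acetonitrile. That volume works for standards, though the whole sequence has yet to be validated in seawater, so check recovery with a spiked sample.
3. Dry the vials separately and redissolve each residue in about 4 mL of water, recording the volume.
4. Run every assay on both extracts. Use 1.1 mL for ethyl violet (anionics), 1.1 mL for disulfine blue (cationics) and 1.5 mL for cobalt thiocyanate (nonionics).
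5. Take procedural blanks through the same steps, and correct each extract with the blank for its cartridge type.
6. For each class, multiply each corrected concentration by its extract volume, add the two amounts, and divide by the original water volume.

Tell the modellers that a higher sum is not automatically a truer one. Background can be counted twice, and the classes still interfere inside each extract. In particular, cationic figures are lower bounds wherever anionics are present.

If you later want to halve the assays, extract two identical sets of replicates and blanks, pool before drying in just one, and redissolve all extracts in the same volume. Pooling is acceptable for that water and concentration range if the corrected results are detectable and agree for all three classes. For this budget, supply the sums from separately dried extracts.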